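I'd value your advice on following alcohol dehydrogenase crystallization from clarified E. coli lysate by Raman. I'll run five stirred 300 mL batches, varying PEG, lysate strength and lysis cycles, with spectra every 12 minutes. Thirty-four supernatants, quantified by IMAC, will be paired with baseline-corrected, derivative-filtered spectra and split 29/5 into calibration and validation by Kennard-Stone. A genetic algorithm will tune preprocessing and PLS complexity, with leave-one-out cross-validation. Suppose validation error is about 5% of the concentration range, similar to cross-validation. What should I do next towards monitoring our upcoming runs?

Let's draw five batches and mark where the validation samples come from. Each has relatives in calibration, with the same lysate, PEG level and instrument session. Kennard-Stone also puts the spectral extremes into calibration, leaving five fairly easy interpolations. Leave-one-out keeps those same relatives, so agreement between the two errors gives us little independent reassurance.

Now we draw an upcoming run, which brings its own background of host proteins, nucleic acids and PEG. Would that cancel? Baseline correction and derivatives remove broad fluorescence, but leave real Raman bands. Host proteins share most of the enzyme's bands, while IMAC counts essentially just the tagged target. Within a batch, that background stays fairly constant as the enzyme crystallizes, so PLS can absorb each batch's offset. In a new batch, the offset becomes bias. If host protein is comparable in abundance to the enzyme, an uncorrected 10–20% change could, roughly, exceed our whole 5% error, and we are deliberately varying lysate strength and lysis.

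The genetic algorithm adds optimism, because it can try many models against only 29 samples, especially if validation error enters its fitness score.

So we should treat 5% as interpolation within known batches and expect worse on a new run, probably with the trend preserved but concentrations offset. Next, we hold out each whole batch in turn, repeat all tuning on the other four, and examine bias and slope per batch. Then we freeze the model and test a fresh batch with fresh lysate against IMAC. Until it meets our tolerance, we use Raman for trends and anchor each run with early and late IMAC samples.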